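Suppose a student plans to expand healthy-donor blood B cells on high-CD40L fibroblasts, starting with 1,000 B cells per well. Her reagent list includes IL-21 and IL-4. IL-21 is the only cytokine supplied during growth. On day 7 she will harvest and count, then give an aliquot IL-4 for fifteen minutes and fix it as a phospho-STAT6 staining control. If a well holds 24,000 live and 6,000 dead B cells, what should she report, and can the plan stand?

A hasty answer would see IL-4 listed alongside high-CD40L feeders and wrongly conclude that her counts must be depressed.

**Question 1. When does IL-4 reduce B-cell recovery, and does that apply to her?**

IL-4 lowers viability and yield when human blood B cells are grown in it on CD40L feeders with IL-21. The loss is larger on a high-CD40L clone than on a low one. Her cells, however, spend the whole week without it. They meet IL-4 only after the count, in an aliquot that is fixed and never returned to culture. However IL-4 does its harm, it cannot change a count taken before it is added.

**Question 2. How should she calculate and interpret the result?**

She uses the ordinary formulas. First she adds live and dead B cells to get the total, which is 24,000 + 6,000 = 30,000. Next she divides live cells by that total, giving 24,000/30,000, or 80% viability. Finally she divides live cells by the number plated, giving 24,000/1,000, or 24-fold expansion. These values describe growth on her feeders with IL-21, and she can take them at face value.

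**Question 3. How should she run the experiment?**

She should follow her plan with the feeders she has chosen. On day −1, she seeds about 4,000 feeders per well of a 96-well plate in RPMI-1640 containing glutamine, 10% FBS, 55 μM 2-mercaptoethanol, 10 mM HEPES, 1 mM sodium pyruvate and 1% penicillin/streptomycin. On day 0, she adds the B cells with 10 ng/mL IL-21. On days 3 and 5, she replaces half the medium and replenishes IL-21. On day 7, she harvests and counts, then stimulates and fixes her staining control. For the supposed counts, she reports 80% viability and 24-fold expansion.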